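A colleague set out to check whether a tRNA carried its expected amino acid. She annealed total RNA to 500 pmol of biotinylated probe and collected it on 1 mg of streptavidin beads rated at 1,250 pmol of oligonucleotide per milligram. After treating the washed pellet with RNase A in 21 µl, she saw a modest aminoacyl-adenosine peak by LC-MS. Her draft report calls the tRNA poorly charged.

Reporting poor charging could blame the cells for product lost in the tube. Her pellet is twice what the probe requires, which in such a small digest can forfeit most of the signal. She should repeat with 1.25 × probe amount ÷ bead capacity, or 0.5 mg, and supply more RNA if the peak stays low. Because the loss may vary between bead types, she should compare 0.25, 0.5 and 1 mg in triplicate on one preparation, then keep the least that gives nearly full signal.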